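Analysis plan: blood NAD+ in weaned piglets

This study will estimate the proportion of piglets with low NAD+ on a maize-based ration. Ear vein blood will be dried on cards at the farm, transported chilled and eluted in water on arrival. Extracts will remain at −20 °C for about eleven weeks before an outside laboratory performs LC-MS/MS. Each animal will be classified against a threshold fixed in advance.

Sampling will use guanidinium-coated cards. If untreated cards are substituted, their eluates will receive two volumes of acetonitrile before freezing. Cold alone is insufficient, because NAD+, despite decreasing in dried spots, can increase roughly twofold or more in frozen aqueous extracts. No piglet will be classed as adequate from an extract stored with neither safeguard. Such animals will be resampled, without numerical adjustment. Because support for these precautions is limited and comes from human samples, pig extracts must first be shown to stay within 15% of baseline, in either direction, for eleven weeks.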